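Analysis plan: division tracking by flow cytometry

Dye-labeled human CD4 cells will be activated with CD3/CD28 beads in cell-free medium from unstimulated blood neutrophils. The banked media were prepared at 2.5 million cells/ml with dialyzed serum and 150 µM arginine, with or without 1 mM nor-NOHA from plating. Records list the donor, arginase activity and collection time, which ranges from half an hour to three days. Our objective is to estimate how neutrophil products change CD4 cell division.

The primary analysis will be stratified by conditioning time: up to 24 hours, around 48 hours, and around 72 hours. Intermediate harvests will be plotted at their actual times. Pooling could average opposite effects, because a small stimulatory factor appears within minutes, while arginase takes two to three days to deplete enough arginine to override it. Enzyme activity will not be used to predict direction, since it can be high in stimulatory medium.

For each sample, we will divide the division index by that of the same donor's activated cells in unconditioned medium. Without inhibitor, we expect ratios above one through 24 hours and below one from about 48 hours. Early increases will not be excluded as technical failures.

Within each stratum, the nor-NOHA ratio will estimate available stimulation, and the inhibited minus uninhibited ratio will estimate the arginase effect. Inhibitor-only wells will check for direct drug effects, and residual arginine will be measured in each medium.

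The expected timing rests on one laboratory's work, so we will locate the crossover from our own curve.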